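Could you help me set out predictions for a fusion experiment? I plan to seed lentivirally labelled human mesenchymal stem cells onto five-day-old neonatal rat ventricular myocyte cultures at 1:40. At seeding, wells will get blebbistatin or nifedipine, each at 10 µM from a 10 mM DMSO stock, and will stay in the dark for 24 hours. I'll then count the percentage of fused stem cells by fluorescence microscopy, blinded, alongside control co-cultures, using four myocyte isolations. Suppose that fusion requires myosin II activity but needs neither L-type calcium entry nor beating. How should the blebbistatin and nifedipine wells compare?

I start with what separates these wells besides the intended targets. Both receive 0.1% DMSO, so the solvent cancels between them, and the controls should get the same. Both drugs should largely stop contraction, nifedipine by blocking calcium entry and blebbistatin by inhibiting myosin directly. Darkness protects both from photodegradation. Blebbistatin also inhibits non-muscle myosin II in both cell types, which is the difference being tested.

Could nifedipine suppress myosin II indirectly and erase that contrast? It would have to remove most of the activity at the fusion site. Non-muscle myosin is also activated through Rho kinase and calcium from other sources, so I would expect it to keep working.

Next I wonder whether the counting errors cancel. Blebbistatin is itself fluorescent and changes cell shape, which could reveal the treatment or make overlapping cells look fused. Its background would have to rival the lentiviral label to mislead badly, which is unlikely at 10 µM after washing. I would wash all wells alike and require the label and a myocyte marker within the same cell.

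The denominator could differ too, since the drugs are present while the stem cells attach. However, losing cells only changes the percentage if the loss is selective, and mimicking strong inhibition would take a large bias. These cells generally still attach with myosin II inhibited, and recording total labelled cells per field would expose a substantial loss.

Under your supposition, I predict clearly fewer fused stem cells with blebbistatin, while nifedipine wells stay close to vehicle controls, even though both are largely still. Fusion need not fall to zero, because 10 µM may leave some myosin II activity. The nifedipine result would show that stopping beating cannot explain the blebbistatin effect, although the comparison would not identify which cell's myosin is required.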